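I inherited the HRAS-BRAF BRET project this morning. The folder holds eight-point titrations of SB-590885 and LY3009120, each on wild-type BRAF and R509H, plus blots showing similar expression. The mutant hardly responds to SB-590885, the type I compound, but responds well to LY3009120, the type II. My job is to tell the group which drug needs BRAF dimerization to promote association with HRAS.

My first instinct is to answer SB-590885. But that assumes the mutation changes only dimerization. The interface and the drug pocket are probably conformationally coupled, and R509H can cost a type I inhibitor severalfold in affinity while sparing a type II. An underoccupied mutant could give me this very pattern, and the blots would look fine. That could undo the whole conclusion, so I can't leave it for a footnote.

First, then, I need four affinities, covering both drugs on both purified kinase domains. I'll label the proteins with europium anti-tag antibody and follow tracer displacement by TR-FRET. The tracer might feel the mutation too, so each protein gets its own Kd before I calculate Ki = IC50 / (1 + [tracer]/Kd). IC50 values near the protein concentration would mean repeating with less protein. I won't borrow a correction factor, because the evidence covers only a few inhibitors on an engineered domain.

Second, I need to see whether dimers actually vanish. I'll run kinase-domain BRET for both proteins at every dose. LY3009120 may well pull R509H together anyway.

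Third, I'll lengthen the titrations wherever affinity drops, then divide mutant by wild-type values for Ki, dimer EC50 and HRAS EC50. I'll keep the amplitudes unscaled.

Fourth comes the reading. If SB-590885 binds worse, its lost response is confounded. Even a much bigger shift in cells would need comparable cellular occupancy to convince me. If LY3009120 still makes dimers, its surviving response settles nothing. I can argue for or against dependence only with binding intact and dimers eliminated.

Fifth, I'll check whether E586K, which favors dimers, lifts the drug-free signal, and add compounds to see whether dimer and HRAS potencies track together. That would suggest involvement without proving necessity.

If no mutant clears both controls, I'll show the group the curves and tell them we don't yet know.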